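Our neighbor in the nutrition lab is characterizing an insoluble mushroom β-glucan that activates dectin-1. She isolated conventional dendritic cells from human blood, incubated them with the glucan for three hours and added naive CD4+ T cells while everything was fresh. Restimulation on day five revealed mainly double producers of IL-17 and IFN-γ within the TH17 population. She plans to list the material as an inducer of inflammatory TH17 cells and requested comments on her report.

The three-hour gap between glucan and T cells is what stands out. In monocyte-derived dendritic cells, dectin-1 takes much longer than that to switch on TGF-β activation. T cells that begin without active TGF-β tend to make IFN-γ alongside IL-17, even after five days. Her label might therefore reverse if she simply waited.

Before classifying the glucan, she should run 3 h and 48 h priming side by side, with unstimulated controls from the same blood donors. Each arm gets five days with naive T cells at 1:1, followed by restimulation. Duplicate short-primed wells should contain 20 ng/ml active TGF-β1. The readouts are overall IL-17+ frequency and the percentage of IL-17+ cells that are also IFN-γ+. If waiting and added TGF-β1 each reduce the latter to a minority, the early start probably explains her finding.

Blood dendritic cells may follow different kinetics, so she should confirm their viability and track active TGF-β over time with reporter cells. Until then, her report should restrict the claim to three-hour priming.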